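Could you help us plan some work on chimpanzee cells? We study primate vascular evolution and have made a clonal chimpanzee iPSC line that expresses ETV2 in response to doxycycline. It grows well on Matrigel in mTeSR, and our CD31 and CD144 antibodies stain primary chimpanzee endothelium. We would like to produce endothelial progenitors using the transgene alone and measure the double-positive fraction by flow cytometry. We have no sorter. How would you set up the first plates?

Your most important choice is the induction medium. Use plain DMEM/F12 without insulin. Advanced DMEM/F12 sounds interchangeable, but it contains insulin, and with human cells you can expect only about a third to be double-positive in it. Maintenance mTeSR does better but still leaves a sizeable unconverted minority. Insulin is only part of the explanation, since both contain it.

This guidance rests on very few human lines, so treat it as a starting point for chimpanzee cells.

1. On the day before induction, seed single cells on Matrigel in mTeSR with 10 µM Y-27632. Set up six-well plates at 1, 2 and 3 million cells per well. Numbers fall in plain medium, so sparse seeding will leave you little to collect.
2. Check for a nearly confluent monolayer after 24 hours, then rinse off the mTeSR.
3. Add plain DMEM/F12 with 1 µg/mL doxycycline. Leave out serum, growth factors, ITS and standard B-27. Keep an uninduced well as a staining control, and induce one extra well in mTeSR to check the medium effect in your species.
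4. Renew the medium on each of the following two days. Look for continuous cobblestones, as colony-like aggregates suggest unconverted cells.
5. Harvest with Accutase at 72 hours, count viable cells and stain for both markers. The human benchmark is over 95% double-positive. If you fall well short, check the medium formulation and starting confluence first.
6. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Expect a value below one, and plan your well numbers from it.
7. Complete three independent runs before choosing a density and acceptance limits.
8. If you need more cells, replate after induction on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days, then measure purity again.

Markers alone do not establish maturity, so test function in the expanded cells before drawing conclusions about species.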